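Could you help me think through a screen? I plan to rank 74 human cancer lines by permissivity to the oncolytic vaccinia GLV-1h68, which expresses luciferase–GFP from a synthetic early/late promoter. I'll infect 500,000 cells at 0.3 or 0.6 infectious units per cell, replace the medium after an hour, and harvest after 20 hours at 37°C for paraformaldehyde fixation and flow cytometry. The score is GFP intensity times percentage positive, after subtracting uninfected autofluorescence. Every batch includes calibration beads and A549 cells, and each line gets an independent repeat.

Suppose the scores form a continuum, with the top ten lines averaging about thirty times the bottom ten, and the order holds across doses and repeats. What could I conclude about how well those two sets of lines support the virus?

The main question is whether GFP reflects the viral life cycle or merely entry. Vaccinia transcribes the reporter in the cytoplasm with its own polymerase, and most output from a synthetic early/late promoter comes in the late phase, which requires viral DNA replication. Genome copying begins at roughly two to four hours, and progeny appear from about six to eight hours, so a 20-hour harvest allows well over ten hours of late expression. GFP matures in around an hour. Bright cells have therefore generally admitted the virus, amplified its genome and expressed late genes. An assembly defect could leave an individual line bright but unproductive, but erasing the group difference would require such defects in most of the top ten, which is unlikely.

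Saturation is a second possibility. In cells as susceptible as the titration line, doses of 0.3 and 0.6 should initially infect about 26% and 45%, leaving considerable headroom. Secondary spread may raise those percentages in the best hosts, but that itself reflects productive infection, and any ceiling would shrink the gap.

Cell size and general protein synthesis could also affect brightness, perhaps by roughly two- to threefold. That could reorder neighbours, but it is small beside a thirtyfold difference between averages of ten lines.

The reasonable conclusion is that the top ten lines are substantially more permissive to GLV-1h68 than the bottom ten over the first 20 hours. They support more infection and viral gene expression, and very probably more replication and progeny per culture. The two sets are the ends of a graded trait, and the low lines need not be completely resistant. The score combines entry with later steps, so it does not identify the limiting step or imply exactly thirty times the infectious yield.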